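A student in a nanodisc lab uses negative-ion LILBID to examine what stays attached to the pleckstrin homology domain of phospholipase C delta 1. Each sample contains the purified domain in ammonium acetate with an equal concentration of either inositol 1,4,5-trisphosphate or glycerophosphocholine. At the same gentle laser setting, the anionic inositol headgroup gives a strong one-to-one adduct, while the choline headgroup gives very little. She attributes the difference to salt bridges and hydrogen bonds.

Question 1. When would reasoning like hers give the wrong prediction?

It fails for lipids left on scaffold proteins after LILBID disrupts nanodiscs. With dioleoyl chains, phosphatidylcholine, phosphatidylglycerol and phosphatidylserine remain in nearly equal numbers, possibly because the scaffold mainly contacts tails. In that setting, chains and disc size deserve attention first.

Question 2. Does that concern apply to her samples?

It does not. Her ligands are soluble headgroups with no tails, and no scaffold is present. The domain has a basic pocket that binds the phosphates of inositol trisphosphate through salt bridges and hydrogen bonds. Her ordinary reading of the stronger adduct is therefore sound.

Question 3. How should she finish the analysis?

She should confirm that the mass shift matches one ligand, then integrate the free and bound peaks. The apparent bound fraction is the bound area divided by the sum of both areas. Repeating this over several ligand concentrations at fixed laser energy will show whether binding saturates. She can then report the preference for the inositol headgroup.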